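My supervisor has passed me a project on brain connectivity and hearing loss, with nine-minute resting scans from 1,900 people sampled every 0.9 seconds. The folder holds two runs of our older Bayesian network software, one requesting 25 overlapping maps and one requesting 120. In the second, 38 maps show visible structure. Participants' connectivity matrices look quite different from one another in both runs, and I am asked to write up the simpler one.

Only 38 of the 120 maps contain anything, so high dimensionality has never really been tried. This resembles classic PROFUMO, which can extinguish all but about 40 modes. Both runs probably lump separate signals together, producing false edges that make participants look dissimilar.

I will rerun with stochastic PROFUMO at 25, 100 and 150. Because the newer version may not rescue the modes unaided, I will also include every participant, avoid per-subject SVD, and smooth cortex and subcortex evenly to around 5 mm FWHM. Then I will recount the genuine modes at group and individual level.

If they hold up, I should see the broad networks intact, extra overlapping modes for their parts, and sparser matrices that agree much better. To measure that, I will correlate participants' upper triangles of atanh-transformed partial correlations, using Tikhonov regularisation of 0.01. Agreement might partly reflect the prior, so I also need prior-free regressed time courses and split-half identification. I will pick the final size by cross-validated prediction of a trait outside the hearing analysis.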